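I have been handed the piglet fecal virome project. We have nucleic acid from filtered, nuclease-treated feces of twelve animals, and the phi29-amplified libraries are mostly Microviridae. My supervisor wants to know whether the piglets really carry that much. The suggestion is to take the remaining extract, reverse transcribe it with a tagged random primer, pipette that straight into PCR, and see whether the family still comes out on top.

First I must reserve unamplified extract for quantitative PCR of the leading Microviridae and double-stranded phages, because the suggested rerun cannot settle this. Reverse transcriptase copies DNA too, and leftover tagged primer can add the second tag during PCR. Single-stranded genomes therefore need no separate second-strand step, and Microviridae could dominate just as they did with phi29. If both routes agree, I may only be seeing a shared bias. That mechanism is unproven, labs report mixed results, and piglets may differ from people, so I will also run known single- and double-stranded spike-ins through both.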